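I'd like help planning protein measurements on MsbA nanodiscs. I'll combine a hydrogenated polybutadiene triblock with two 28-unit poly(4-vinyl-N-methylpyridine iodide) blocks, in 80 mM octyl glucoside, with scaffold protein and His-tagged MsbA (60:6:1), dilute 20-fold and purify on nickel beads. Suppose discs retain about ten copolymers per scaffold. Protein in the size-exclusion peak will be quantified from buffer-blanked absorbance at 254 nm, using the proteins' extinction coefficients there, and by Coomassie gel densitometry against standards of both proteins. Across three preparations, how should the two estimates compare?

Let's follow one disc. Dilution removes its detergent coat, the nickel beads hold it while free polymer washes away, and it then travels down the sizing column. Its own copolymers stay aboard throughout, so they enter the cuvette with the protein and are absent from our buffer blank.

Each copolymer carries 56 methylpyridinium rings, which absorb strongly near 254 nm. With two scaffolds and twenty copolymers, we have about 1,100 rings per disc. At roughly 2,000 to 4,000 per molar per centimetre each, they contribute 2 to 4 million. Two scaffolds and an MsbA dimer contribute only about 70,000, again roughly, because 254 nm is near protein's absorbance minimum. Even one copolymer per disc would outweigh that.

Would 280 nm have the same problem? Pyridinium absorption falls steeply by then, so interference should be much smaller, although with so many rings we'd need a polymer-only spectrum before trusting it.

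On the gel, SDS dismantles the disc and the proteins separate. The cationic polymer may smear or take up dye, but that should mainly affect background, and a polymer-only lane will reveal it.

We should therefore expect the 254 nm estimate to exceed densitometry by tens of times, roughly 30- to 60-fold, in all three preparations. We should use the gel to quantify MsbA and scaffold, and treat 254 nm mainly as a polymer measurement, calibrated against copolymer standards.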